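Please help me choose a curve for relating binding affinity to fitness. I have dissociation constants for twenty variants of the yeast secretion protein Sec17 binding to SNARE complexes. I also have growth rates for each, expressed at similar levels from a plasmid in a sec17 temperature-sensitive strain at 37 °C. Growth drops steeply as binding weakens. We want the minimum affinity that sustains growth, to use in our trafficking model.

Such growth rates can reflect competition with heat-inactivated protein that still occupies the partner. Weak binders lose most, despite equal expression, so your fitted threshold could demand tighter binding than cells need. Before fitting, shuffle the same plasmids into a sec17 deletion strain, confirm by blot that resident Sec17 is absent, and remeasure at 37 °C. Fit those rates. Include the healthy variants, because resident subunits can disguise defects when a protein assembles with itself. These biases are not found consistently, so plot one host against the other to check yours.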